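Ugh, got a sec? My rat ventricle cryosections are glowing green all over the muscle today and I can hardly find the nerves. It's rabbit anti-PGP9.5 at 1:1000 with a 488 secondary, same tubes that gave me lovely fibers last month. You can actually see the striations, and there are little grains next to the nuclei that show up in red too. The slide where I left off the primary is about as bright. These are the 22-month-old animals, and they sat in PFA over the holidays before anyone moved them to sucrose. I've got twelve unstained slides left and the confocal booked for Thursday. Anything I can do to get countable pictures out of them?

Yes, they're probably rescuable with a quencher and a far-red secondary. The striated glow is autofluorescence from the long fixation, and the grains are lipofuscin, as expected at 22 months. Your no-primary slide says the PGP9.5 antibody isn't to blame.

I'd spend four slides on a pilot now and keep eight back.

1. Borrow a cross-adsorbed anti-rabbit Alexa Fluor 647. Muscle is much dimmer there, although lipofuscin still needs quenching.

2. Give two slides citrate retrieval at pH 6 for 20 minutes at about 80°C, since long fixation may have masked the epitope. Dry them well first so the sections stay on. Leave the other two unretrieved.

3. Block as usual. In each pair, give one slide primary at 1:500 overnight at 4°C and the other none. Use secondary at 1:500 for one to two hours.

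4. Wash, then apply TrueBlack diluted to 1X in 70% ethanol for 30 seconds. Filtered 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes also works, though it can add some far-red haze. Rinse in PBS and use an aqueous mountant. Avoid detergent after quenching because it strips the dye.

5. Check the nerves around arteries, then stain the rest with whichever condition shows fine fibers best. If there's only time for one run, skip retrieval and stain half the slides.

On Thursday, take z-stacks at about 1 µm steps with fixed settings, and collect the empty green channel too. Real fibers will appear only in far-red, while leftover lipofuscin shows in both. If the background still wins, try spectral unmixing against a no-primary slide, or use HRP polymer and DAB on spare slides, which avoids fluorescence altogether.

Be careful comparing these counts with last month's, because overfixation can hide fine fibers and mimic age-related loss.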